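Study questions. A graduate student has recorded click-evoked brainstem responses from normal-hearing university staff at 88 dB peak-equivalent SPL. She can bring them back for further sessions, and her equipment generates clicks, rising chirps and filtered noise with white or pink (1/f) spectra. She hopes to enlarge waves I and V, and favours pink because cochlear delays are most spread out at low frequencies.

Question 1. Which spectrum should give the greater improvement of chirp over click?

Answer 1. A hasty prediction would pick pink, counting the realignment and missing the shrinkage of basal responses. Loud low frequencies also excite the base. A click delivers on- and off-frequency drive together, whereas a chirp staggers them, probably causing the loss. Expect an apical gain of roughly 40% with either spectrum, but a basal loss of a few percent with white and up to a third with pink. White should therefore give substantial wave-V gain and smaller wave-I gain. Pink should give modest wave-V gain and little or none for wave I.

Question 2. How should she measure this?

Answer 2. She must record chirps too, since shifted click responses cannot show shrinkage. She matches each pair in magnitude spectrum and energy, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz. At 88 dB, she records in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz, then subtracts successive responses to obtain bands.

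Within each band, she aligns click and chirp waveforms and integrates absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to her latencies. She calculates 100 × (chirp − click)/click, bootstrapping over participants. Synchronization alone predicts no negative values, so basal losses indicate a competing effect. She then checks that the bands account for the broadband result.

Question 3. If wave I barely grows, should she retune the chirp?

Answer 3. She should first check whether the I–V interval falls steadily with band frequency, and whether aligning bands on average wave-I rather than wave-V latencies enlarges summed wave I. Neither is likely, and sex-specific alignment is unlikely to help. Individual alignment may help, but needs verification on held-out trials because noise also aligns. Evidence for the expected sizes is thin and the mechanism is inferred, so her own bands should decide.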